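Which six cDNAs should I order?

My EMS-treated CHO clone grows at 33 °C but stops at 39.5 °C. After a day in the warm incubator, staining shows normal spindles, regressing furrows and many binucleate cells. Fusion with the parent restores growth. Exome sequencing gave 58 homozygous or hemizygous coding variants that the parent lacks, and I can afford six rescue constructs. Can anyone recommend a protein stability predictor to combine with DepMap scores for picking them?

Best answer: Start with the furrows. Stability and essentiality scores look for an indispensable protein that heat inactivates. Your clone could instead completely lack a protein that cells need only when hot. A stability predictor would skip its stop codon, and DepMap, based on growth at about 37 °C, could call the gene dispensable.

Keep nonsense, frameshift and canonical splice variants at any position, together with missense changes and in-frame indels. Sort the genes by their connection to cytokinesis, including actin regulation and membrane delivery. Order the best matches of both kinds: essential genes with conserved substitutions, and genes with truncations or damaging substitutions, whatever their DepMap score. Split any spare slots between the two. Having a paralog does not disqualify a gene.

Look for rescue by the wild-type cDNA and none by the mutant version. Then knock out the gene in the parent, cloning at 33 °C. Heat sensitivity that re-expression cures shows a temperature-dependent need. Nobody knows how common such mutants are, so cover both possibilities.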